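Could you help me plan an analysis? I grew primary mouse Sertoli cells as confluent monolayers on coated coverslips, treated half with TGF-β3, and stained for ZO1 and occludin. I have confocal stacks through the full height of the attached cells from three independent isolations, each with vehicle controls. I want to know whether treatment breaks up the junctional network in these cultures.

Project each stack at maximum intensity and trace ZO1 around the cell borders, as you normally would. Continuity becomes unreadable in testis cross-sections, which cut the junctional mesh edge-on and can make intact and fragmented networks look alike. That situation calls for whole-mount tubules. Your cells lie flat on coverslips, so you already see the mesh face-on, and gaps will be visible. Confirm that vehicle cultures show connected outlines, then compare the fraction of fully outlined cells between treatments, using each isolation as one replicate.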